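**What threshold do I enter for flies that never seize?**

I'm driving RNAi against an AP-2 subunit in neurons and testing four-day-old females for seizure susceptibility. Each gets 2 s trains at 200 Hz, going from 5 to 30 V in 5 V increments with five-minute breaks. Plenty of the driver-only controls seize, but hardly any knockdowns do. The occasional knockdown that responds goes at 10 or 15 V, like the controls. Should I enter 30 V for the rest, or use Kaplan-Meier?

**Best answer**

Neither is safe yet, since both treat those flies as having high thresholds. A fly that sits through your whole ladder might have seized if 20 V had been its first train. Subthreshold trains appear to leave protection that a five-minute break doesn't erase, and endocytic knockdowns may get more of it than controls. The evidence is modest and the mechanism untested, so check it in your cross.

1. Split fresh females of each genotype at random between your ladder and a 20, 25, 30 V ladder, changing nothing else.
2. Stop at the first seizure, and make sure non-responders still give giant fiber responses to single pulses.
3. Make seized versus didn't seize your main result, with a Fisher's exact test between genotypes for each ladder.

If knockdowns seize less on both, you have support for reduced susceptibility. If they catch up on the short ladder, the earlier trains are the likely explanation, and a short-ladder group left mounted for an extra 15 minutes will test whether waiting alone does it. Save Kaplan-Meier for when each genotype's fractions match across ladders.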